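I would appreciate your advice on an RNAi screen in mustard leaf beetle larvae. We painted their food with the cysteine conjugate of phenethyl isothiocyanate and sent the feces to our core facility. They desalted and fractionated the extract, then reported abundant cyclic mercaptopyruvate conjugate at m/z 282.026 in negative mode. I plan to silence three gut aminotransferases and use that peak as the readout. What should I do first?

A peak like yours can arise in two ways. Transamination can strip the nitrogen from the cysteine conjugate, giving a keto acid that cyclizes. Alternatively, larvae may excrete a cyclic 4-amino compound, probably made by oxidation, which spontaneously becomes the same hydroxy product during fractionation. The facility's report cannot distinguish these histories, so you could be silencing the wrong family.

Start by requesting LC-MS of freshly collected feces without desalting, including controls fed no precursor. The amino compound would appear at 281.042, earlier on reversed phase. Have them measure both peaks again after each processing stage to see whether one replaces the other.

Then supply conjugate containing [¹³C₃,¹⁵N]cysteine. If the earlier peak rises by four daltons and the later by three, the precursor kept its nitrogen, and candidates such as L-amino acid oxidases take priority.

Before making dsRNA, compare gut incubations with and without oxygen and keto acid. Keep your original targets if activity needs the keto acid and the amino compound is missing even from fresh samples and early time points. The oxidative route is only a proposal from one beetle species and sulforaphane, and both could operate.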